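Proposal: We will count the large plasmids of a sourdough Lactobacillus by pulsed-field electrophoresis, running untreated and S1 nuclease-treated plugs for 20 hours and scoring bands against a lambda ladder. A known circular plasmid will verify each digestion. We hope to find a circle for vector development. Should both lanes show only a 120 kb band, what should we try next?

Review: Inactive S1 would be most readers' first worry, but your control covers that. My concern is that position is your only means of telling molecules apart. Things that travel together get recorded as one. In gas chromatography of engineered leaves, for instance, a native compound emerges almost with the drug precursor taxadiene and can pass for extra product.

Here, a large circle could remain in the untreated well, then be opened by S1 and land on a linear plasmid of similar length. You might discard a strain carrying exactly what you want.

Treat that band as at least one plasmid. Sequence the strain, design a probe unique to each replicon, and blot both lanes with the wells attached. A retained circle's signal will move from well to band after S1. Because some circles migrate untreated, also digest with an enzyme that cuts the apparently linear plasmid once, far from its putative ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones.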